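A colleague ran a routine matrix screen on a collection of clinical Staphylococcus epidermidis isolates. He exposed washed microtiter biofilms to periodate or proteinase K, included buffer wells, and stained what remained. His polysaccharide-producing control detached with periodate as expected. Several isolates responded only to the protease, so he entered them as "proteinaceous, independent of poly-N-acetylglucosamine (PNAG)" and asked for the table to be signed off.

**Review:** These entries establish only that protein contributes. Periodate can remove a control yet leave other PNAG-dependent biofilms attached, and one biofilm can require both materials.

Please test parallel wells with dispersin B, which cleaves PNAG, using 20 µg/ml at 30°C for 30 minutes. Relabel isolates as mixed wherever both enzymes clearly outperform their buffers across replicates. Until then, mark PNAG as undetermined.

How often periodate misleads is unsettled, and some laboratories find no resistance at all. Keep it in the repeat to check this collection.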